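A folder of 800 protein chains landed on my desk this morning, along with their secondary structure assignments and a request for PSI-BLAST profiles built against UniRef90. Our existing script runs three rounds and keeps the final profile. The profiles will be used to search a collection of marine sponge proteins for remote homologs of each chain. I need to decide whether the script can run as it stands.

Most people would simply launch the three-round script, and I can think of one reason to hesitate. When profiles feed a network predicting secondary structure at each residue, later rounds can hurt, probably because distant relatives differ locally from the query. For that job, stacking raw log-odds from rounds 1 and 2 can work better, although reports are mixed and I would check it on validation chains.

These profiles, however, will be used to find remote homologs. Nobody is predicting the secondary structure labels in the folder. A relative with a shifted helix or a longer loop is still a hit we want, and including distant family members is what makes the profile sensitive enough to find others.

I'll run the script as usual, with three rounds and the conventional inclusion E-value of 0.001, and search the sponge proteins with each final profile. As with any iterated search, I'll inspect a sample of alignments to make sure that unrelated sequences haven't crept in.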